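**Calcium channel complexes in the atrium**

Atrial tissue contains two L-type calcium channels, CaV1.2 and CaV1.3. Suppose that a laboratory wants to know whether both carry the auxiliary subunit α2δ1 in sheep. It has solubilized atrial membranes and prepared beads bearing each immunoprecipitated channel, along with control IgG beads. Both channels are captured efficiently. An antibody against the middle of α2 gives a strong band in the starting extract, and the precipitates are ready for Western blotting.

Probe every precipitate for two separate parts of α2δ1, the α2 N terminus and δ1. Each channel may bind a differently modified pool, and an internal antibody can recognize one pool while missing another. A shared subunit then looks exclusive to one channel, just as it can look specific to NR2A among NMDA receptor subunits. Strong input, clean IgG lanes and knockout validation do not show that a bound pool is detectable.

1. Reserve some washed beads for digestion. Divide each reduced eluate among three blots, each including input and IgG precipitate. Use the N-terminal antibody as the main probe, δ1 as confirmation and the internal antibody as a supplement.
2. Use gradient gels and 0.2 µm PVDF to retain both glycosylated α2 (140–150 kDa) and δ1 (about 17 kDa without sugars). Choose secondaries that avoid comigrating IgG chains.
3. Heat the reserved beads for 10 minutes at 100°C in phosphate buffer, pH 7.7, containing 0.5% SDS and 1% β-mercaptoethanol. Cool, add octylthioglucoside to 0.65%, and incubate with PNGase F for 18 hours at 37°C alongside a mock digest. Probe with both α2 antibodies. Authentic α2 should shift to about 100 kDa.
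4. Image whole lanes, recording separately any band near 75 kDa, which may be degraded α2.
5. Score a channel as associated when N-terminal and δ1 signals reproducibly exceed IgG, whatever the internal antibody shows. Report no detectable association only if all probes are negative despite good channel capture.
6. Divide each unsaturated internal signal by its N-terminal signal. Ratios that differ between channels suggest unequal recognition. Reload to match N-terminal signals to exclude a simple sensitivity difference.

Evidence for this discrepancy is limited and comes from brain. Masking by sugars remains a hypothesis, which recovery of a missing signal after digestion would support. A size shift alone proves only glycosylation, so digestion cannot replace the additional antibodies.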